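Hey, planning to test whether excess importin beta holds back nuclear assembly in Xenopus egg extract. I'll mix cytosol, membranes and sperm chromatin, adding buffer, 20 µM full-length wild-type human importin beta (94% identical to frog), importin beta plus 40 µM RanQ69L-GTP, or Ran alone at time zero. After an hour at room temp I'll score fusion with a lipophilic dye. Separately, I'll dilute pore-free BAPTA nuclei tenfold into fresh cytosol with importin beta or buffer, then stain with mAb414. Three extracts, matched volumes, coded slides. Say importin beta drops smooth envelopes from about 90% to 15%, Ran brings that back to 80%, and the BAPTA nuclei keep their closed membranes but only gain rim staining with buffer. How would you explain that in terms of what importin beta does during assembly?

Let's draw two steps: vesicles fuse around chromatin, and then pores assemble in the closed envelope. Importin beta binds partner proteins, and Ran-GTP, normally generated near chromatin, makes it let go. If we add excess importin beta, we overwhelm that local release and keep assembly factors tied up. Adding Ran restores the balance, which fits our drop from 90% to 15% and recovery to 80%.

Could the human protein be behaving as a dominant-negative in frog extract? For that, the 6% sequence difference would have to preserve binding to frog partners while crippling their release. But we have a full-length, wild-type, highly conserved protein, and Ran reverses nearly all of its effect on fusion. The classic dominant-negative fragments lack a working Ran-binding region and resist that rescue. So a species artefact is unlikely, and the rescue also argues against a toxic preparation.

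Could the missing pores simply follow from failed fusion? In the first assay they could, since we need an envelope to put them in. But the BAPTA nuclei have already fused, they stay closed, and they gain rim staining when we dilute them with buffer. That gives us a second block, downstream of fusion.

So we'd explain this as importin beta negatively regulating two separable steps, envelope fusion and pore assembly, most likely by sequestering factors needed for each, with nucleoporins the natural candidates for the second. For fusion, Ran-GTP opposes that restraint, which would normally favour assembly around chromatin and discourage it elsewhere. We haven't identified the targets, and we haven't tested whether Ran also reverses the pore block. To extend the claim that far, we'd add an importin beta plus Ran arm to the BAPTA experiment.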